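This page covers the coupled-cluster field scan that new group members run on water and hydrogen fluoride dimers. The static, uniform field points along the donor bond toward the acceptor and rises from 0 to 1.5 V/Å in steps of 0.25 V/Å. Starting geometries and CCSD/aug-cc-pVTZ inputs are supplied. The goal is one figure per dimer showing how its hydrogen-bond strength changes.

The usual first move is to plot hydrogen-bond length. In these dimers it can remain almost flat despite substantial strengthening, so build the figure from energies.

1. Optimize each dimer and obtain frequencies with automatic reorientation disabled, to preserve the field direction. Keep hydrogen fluoride linear even at zero field, so that you follow one conformer.

2. Optimize dipole-aligned monomers at every field. Otherwise their own response to it gets counted as binding.

3. Compute CCSD(T) energies, extrapolating triple- and quadruple-zeta correlation energies as (64E₄ − 27E₃)/37 to reduce basis error.

4. Make D(F) = 2E_monomer(F) − E_dimer(F) the main curve. It gives the energy needed to separate the pair within the field, including monomer deformation and reorientation.

5. Add the donor stretch shift from zero field, with a monomer control. Lone hydrogen fluoride already shifts by roughly 80 cm⁻¹ per V/Å.

6. Read a growing red shift as qualitative support above about 0.5 V/Å. Near that approximate onset, water can shift red while binding slightly weakens, so claim strengthening only where your D rises.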